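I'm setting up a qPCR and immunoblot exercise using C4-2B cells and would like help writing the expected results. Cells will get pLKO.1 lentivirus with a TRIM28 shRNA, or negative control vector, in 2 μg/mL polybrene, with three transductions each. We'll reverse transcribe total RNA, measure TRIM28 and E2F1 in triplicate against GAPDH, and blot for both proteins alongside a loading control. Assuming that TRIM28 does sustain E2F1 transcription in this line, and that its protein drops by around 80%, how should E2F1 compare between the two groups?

I'll start at the E2F1 gene. If TRIM28 sustains its transcription, losing 80% of TRIM28 should slow production, and existing transcripts will decay over the days that knockdown takes. Could untransduced cells mask this? They would contribute normal E2F1, but the 80% drop measured in the whole lysate already includes them, so they can only be a minority.

Next, extraction and reverse transcription leave some RNA behind, but similarly in both groups, and GAPDH corrects for input. GAPDH would have to fall as much as E2F1 to hide the effect, which seems unlikely and would show as later Ct values from equal RNA.

Finally, less message means less translation. Could slower degradation preserve the protein? Offsetting a halved message would require a doubled half-life, which I have no reason to expect. E2F1 turns over quickly, and whole-cell SDS lysis will keep it from being discarded with the nuclei.

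I would therefore write that E2F1 mRNA and protein are both lower with TRIM28 shRNA than with control vector, while GAPDH and the loading control stay steady. The decrease need not match 80%, because other regulators also drive E2F1. As a rough illustration, a halving would give a ΔΔCt of +1 and a visibly weaker band.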